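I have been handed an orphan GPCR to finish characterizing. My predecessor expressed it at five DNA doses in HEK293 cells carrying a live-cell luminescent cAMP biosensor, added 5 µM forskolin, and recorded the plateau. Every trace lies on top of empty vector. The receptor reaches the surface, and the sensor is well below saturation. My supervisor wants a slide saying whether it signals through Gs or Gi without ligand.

What would produce overlapping traces? An idle receptor would, but so would one driving both Gs and Gi. They meet at adenylyl cyclase, so my biosensor sees only their balance, just as a transcriptional reporter would. More DNA strengthens both, and spare sensor range cannot separate them.

I need to tip that balance. After a forskolin dose-response in these cells, I'll repeat the titration at roughly 0, 5 and 50 µM, checking for saturation and dividing each plateau by that of identically treated vector at equal total DNA. Gs should show best without forskolin and Gi at the top. A change of direction would suggest both, although evidence for such reversals is thin.

So I'll also remove each arm. With pertussis toxin at submaximal forskolin, a dose-dependent climb above vector would expose Gs. In Gαs/olf knockout cells, suppression absent from the parental line would expose Gi, provided forskolin still gives a usable window. Known constitutive Gs and Gi receptors will check both manipulations, and I'll confirm any coupling by G-protein dissociation BRET.

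For now, my slide says, "There was no net cAMP change at 5 µM forskolin."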